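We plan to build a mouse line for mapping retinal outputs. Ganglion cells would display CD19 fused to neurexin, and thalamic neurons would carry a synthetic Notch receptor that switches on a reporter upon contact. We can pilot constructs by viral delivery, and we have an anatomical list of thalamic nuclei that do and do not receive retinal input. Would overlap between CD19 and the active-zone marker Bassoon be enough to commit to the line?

No. Staining shows where a ligand goes, but it cannot establish which cells it activates. In the fly antennal lobe, an overexpressed neurexin fusion reaches active zones yet can label neurons of the wrong glomeruli. Synaptobrevin and syndecan fusions label uniglomerular neurons there only in donor glomeruli, though they miss some partners. Labs get differing results, so your pilot must settle the choice for mouse.

Try synaptobrevin and syndecan first, with neurexin alongside, each in separate animals. From your list, choose known partners and known non-partners, favoring non-partners that lie beside passing retinal axons. Confirm that both groups express the receptor. Count reporter-positive cells in each, and use animals without ligand to measure background.

If ligand outside synapses is responsible, as seems likely in flies, those bordering cells are where errors should show. Should non-partner labeling exceed background, try another domain or a lower dose and count again.

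Build the line with whichever fusion labels partners while leaving non-partners at background, and repeat the check at the line's own expression level.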